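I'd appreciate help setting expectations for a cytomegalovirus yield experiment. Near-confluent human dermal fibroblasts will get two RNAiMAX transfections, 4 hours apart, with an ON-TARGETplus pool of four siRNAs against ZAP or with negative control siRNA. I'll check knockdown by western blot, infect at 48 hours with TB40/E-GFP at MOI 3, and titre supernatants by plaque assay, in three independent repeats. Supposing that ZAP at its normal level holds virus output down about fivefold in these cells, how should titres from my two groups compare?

If normal ZAP levels hold output down fivefold, removing ZAP completely should raise it by about that much. Two transfections and 48 hours usually give substantial depletion in fibroblasts, and because near-confluent cells divide little, it should persist through much of the first replication cycle. Residual protein will retain some activity, so your western blot will suggest how close to the full effect you can get. At MOI 3, roughly 95% of cells are nominally infected, so you will mainly be measuring yield per cell, with little amplification through spread.

Could silencing of unintended genes distort the comparison? To erase or mimic a fivefold effect, an siRNA would have to substantially deplete something that strongly influences virus yield. Pooling four sequences lowers the dose of each, and the ON-TARGETplus modifications reduce seed-driven silencing, so such effects are likely to be small beside that of losing ZAP. Both groups also share the lipid exposure and transfection schedule. I wouldn't change the prediction on that account.

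Plaque titres can vary roughly twofold between repeats, so compare log titres paired within each experiment, once virus release is well under way at around four to five days.

Expect the ZAP-knockdown supernatants to have consistently higher titres than the controls, by roughly three- to fivefold with good knockdown, or about 0.5–0.7 log₁₀ PFU/ml.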